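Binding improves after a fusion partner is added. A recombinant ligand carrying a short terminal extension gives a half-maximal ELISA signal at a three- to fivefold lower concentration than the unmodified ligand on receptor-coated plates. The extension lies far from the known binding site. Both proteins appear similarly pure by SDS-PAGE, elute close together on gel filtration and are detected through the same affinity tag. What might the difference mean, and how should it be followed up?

My best bet is that the extension makes the ligand self-associate, so it binds the densely coated receptor with greater avidity. Similar gel filtration profiles don't exclude this, because weak oligomers dissociate on the column and a trace of stable multimer can dominate a washed ELISA.

The next possibility is that the extension exposes the tag better, improving detection. The preparations could also differ in active concentration, or the extension could stick to the plate or receptor.

Start by titrating both proteins on a range of receptor coatings, say 0.1 to 3 µg/mL, including blocked wells without receptor. Use fresh fractions from the centre of each monomer peak and remeasure their concentrations. A gap that narrows on sparse receptor suggests avidity, while one lost after repurification suggests aggregates or a concentration error. Signal without receptor calls for a different blocker. Detect a duplicate plate with an antibody against the ligand itself to test tag accessibility.

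Then compare them in solution, by competition ELISA or ITC with monomeric receptor. Equal affinities would place the effect at the surface, whereas a persistent difference suggests a real gain, perhaps from stabilized folding. If avidity looks likely, run SEC-MALS at several loading concentrations and try a scrambled extension. Even MALS can miss weak association, so also compare dissociation from immobilized receptor by SPR at equal molarity, with about six repeats because the difference may be small. Slower release would fit avidity without proving it. Until then, report the result as improved apparent binding.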